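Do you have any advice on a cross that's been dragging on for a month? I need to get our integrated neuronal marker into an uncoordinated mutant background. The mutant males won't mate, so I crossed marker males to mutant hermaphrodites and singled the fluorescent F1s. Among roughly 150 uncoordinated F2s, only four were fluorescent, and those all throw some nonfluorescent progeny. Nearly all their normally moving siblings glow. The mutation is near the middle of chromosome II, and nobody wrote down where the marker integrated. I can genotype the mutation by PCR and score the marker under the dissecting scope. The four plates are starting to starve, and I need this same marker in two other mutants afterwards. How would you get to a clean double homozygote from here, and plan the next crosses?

Your marker is almost certainly on II, near the mutation. Without linkage, three quarters of the Unc F2s would glow. Four in 150 suggests roughly 1 to 2 map units, and those four are the recombinants you need, probably homozygous mutant with one marker copy.

Chunk all four plates today, since starved larvae recover well. Then single about 20 fluorescent Unc animals across the lines, favoring the brightest. A third should be marker homozygotes, so keep plates where all of at least 30 progeny glow. Confirm the mutation by PCR, check the neuronal pattern, and freeze two independent lines. This should take about a week. If every plate still segregates dark animals, the insertion may be harmful when homozygous in that background, and another integrant is the best fallback.

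For the other two mutants, look up their map positions and start with males from the original marker strain, so you don't carry the Unc mutation along. If they are on other chromosomes, single fluorescent F1s, then 12 to 20 fluorescent mutant F2s, expecting a third to breed true. Without a visible phenotype, single about 40 fluorescent F2s and genotype after laying. If either is near the middle of II, screen several hundred mutant F2s for fluorescent recombinants. Record the linkage in your strain database.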